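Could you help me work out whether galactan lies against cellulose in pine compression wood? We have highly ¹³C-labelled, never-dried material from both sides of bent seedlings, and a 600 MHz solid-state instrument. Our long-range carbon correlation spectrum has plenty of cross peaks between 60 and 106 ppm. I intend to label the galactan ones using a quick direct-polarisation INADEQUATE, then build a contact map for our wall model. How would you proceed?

Those cross peaks arise when magnetisation passes between nearby carbons, within residues as well as between polymers, so your map depends on secure assignments. Compression-wood galactan is too immobile and disordered for INADEQUATE to resolve well, and it overlaps cellulose.

First record matched cross-polarisation proton-driven spin diffusion spectra with 30 ms mixing. Subtract opposite-wood slices from compression-wood slices at galactose C4: 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Scale on cellulose at 89 ppm, keeping peaks that survive rescaling. These are mostly within-residue correlations. Only then examine additional long-range peaks as possible contacts.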